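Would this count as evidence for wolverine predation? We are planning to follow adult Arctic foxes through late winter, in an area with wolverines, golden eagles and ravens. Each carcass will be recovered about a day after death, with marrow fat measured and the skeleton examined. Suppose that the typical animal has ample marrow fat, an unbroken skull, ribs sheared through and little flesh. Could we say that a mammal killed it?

Most readers will ask whether the foxes starved and were then scavenged, but ample marrow fat argues against that. The harder problem is that you would be using the final state of an object to infer the first thing that happened to it. Whatever acts last tends to leave the clearest marks, and can destroy the earlier ones.

Here the last event is a meal. Birds can strip a fox in four hours, taking the talon wounds with the flesh, and eagles can sever ribs as they feed. Nor does the skull help, since it can stay intact when an eagle kills an Arctic fox. Your supposed carcass fits an eagle kill perfectly well, so you risk blaming wolverines wrongly.

Look in the mouth before you move the head. A fox probably bites back when seized, and feathers can stay there after its wounds have disappeared. Record whether the jaws are shut, as that makes later entry less likely. Photograph any feathers, store them dry and have them identified, since they could be from prey or ravens. Then search the skin of the nape and shoulders from underneath for punctures that bled, and check the ribs for tooth marks. Bleeding talon wounds identify an eagle kill, and eagle feathers inside the mouth make one probable if nothing indicates another killer. With only your listed findings, write "undetermined".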